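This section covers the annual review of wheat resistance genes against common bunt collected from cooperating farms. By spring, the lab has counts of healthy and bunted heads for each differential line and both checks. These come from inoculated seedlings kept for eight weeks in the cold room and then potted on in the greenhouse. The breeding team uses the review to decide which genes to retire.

1. Record greenhouse scores above 10% as unconfirmed, because prolonged chilling and indoor growth can make field-effective genes fail, even with normal checks.
2. Sow all lines outdoors with the same spores, in replicated plots over two autumns, because the cutoff applies to field conditions.
3. Retire a gene only when 100 × bunted heads / total heads repeatedly exceeds 10 outside, since that reflects what crops face.
4. Compare both verdicts for each line, because evidence on which genes shift is sparse. Flag indoor-only failures and keep them for use alongside other effective genes.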